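A cardiac physiologist would naturally assume that a blot for the nerve marker PGP9.5 measures the heart's nerve supply. Yet in mouse myocardium, muscle cells make most of that protein, and they make more after an infarct. The band can grow stronger while nerves are disappearing.

Fly embryologists have a similar problem with Eagle, a marker classically assigned to four neural stem cells per half-segment. The thorax has a fifth, sitting just where one of the four lies in the abdomen, so marker and position together pick the wrong cell. Both markers label more than their reputations suggest.

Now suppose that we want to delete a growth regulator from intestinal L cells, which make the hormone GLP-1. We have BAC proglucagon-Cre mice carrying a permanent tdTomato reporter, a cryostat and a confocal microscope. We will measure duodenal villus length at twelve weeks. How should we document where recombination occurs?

Here too, one gene's activity defines a cell type, and any unlisted population that shares the label gets absorbed into it. Proglucagon-Cre is our PGP9.5, L cells are our nerves, and the surrounding tissue is our unexamined muscle. If we search only the epithelium, we will overrate specificity and may blame L cells for their neighbours' behaviour.

Analogy can't tell you which neighbours, so you need to know this: the driver also recombines in hormone-negative mesenchymal cells of the villus core. They appear after birth, their origin is unsettled, and they can apparently drive polyp growth when a tumour suppressor is deleted. Take twelve-week tissue and stain for GLP-1, vimentin and α-smooth muscle actin, since neither mesenchymal marker catches them all. Sample many villi, because labelling is clustered, and score the connective tissue core, the lamina propria, as a compartment in its own right.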